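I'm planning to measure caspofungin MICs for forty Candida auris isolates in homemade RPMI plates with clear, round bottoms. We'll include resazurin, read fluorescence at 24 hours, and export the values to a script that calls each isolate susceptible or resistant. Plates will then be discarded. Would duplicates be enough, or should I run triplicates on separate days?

Before choosing, consider what each replicate would measure. Your instrument detects dye conversion, one step removed from an increase in cell numbers. Wherever arrested cells go on metabolising, that kind of signal overstates growth, and repetition simply reproduces the bias.

Your script could then call an inhibited isolate resistant three times running. On commercial YeastOne plates, which also use a metabolic dye, wild-type C. auris can turn every caspofungin well pink despite inhibition. I suspect the same risk in your format, though your dye concentration and fluorescence cutoff may change it.

Spend the first plates on a pilot with sequenced FKS1 mutants and wild types, including some known to give all-pink rows, alongside reference microdilution. Before discarding anything, inspect the well bottoms. On YeastOne, an all-pink caspofungin row is read at the lowest concentration giving about 50% less growth than the control, whatever the colour. Test that rule against your script. Add anidulafungin and micafungin too: read by colour on YeastOne, either MIC above 0.25 mg/L suggests a mutation, but that cutoff needs checking in your plates. Then set replication from the variability of the validated endpoint.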